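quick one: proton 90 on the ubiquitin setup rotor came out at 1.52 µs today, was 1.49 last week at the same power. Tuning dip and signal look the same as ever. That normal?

Yes, that's normal. A 2% change is ordinary week-to-week variation from tuning, temperature and reading the null, and amounts to less than two degrees of flip angle. Use 1.52 µs for today's power calculations and carry on, recalibrating on your real sample as usual.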